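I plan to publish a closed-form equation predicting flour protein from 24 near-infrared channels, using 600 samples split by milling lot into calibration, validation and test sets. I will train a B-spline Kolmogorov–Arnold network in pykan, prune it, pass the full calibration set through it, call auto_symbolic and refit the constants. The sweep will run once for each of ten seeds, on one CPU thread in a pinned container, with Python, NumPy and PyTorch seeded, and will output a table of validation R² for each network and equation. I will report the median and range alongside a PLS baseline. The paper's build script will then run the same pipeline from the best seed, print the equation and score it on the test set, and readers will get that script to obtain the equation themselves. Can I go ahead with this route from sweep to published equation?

The sweep keeps only a table of scores, so the equation that wins is thrown away. Everything afterwards depends on a second run recreating it exactly, first for me and then for each reader.

The statistical side looks sound. Splitting by lot keeps related samples together, choosing the seed on validation leaves the test set untouched, and the median and range show how lucky the winner was. Passing the full calibration set through before auto_symbolic also means the symbolic fits use the right activations.

Seeding, one thread and a pinned container remove random draws, thread ordering and version drift as sources of difference. They do not guarantee identical arithmetic, though. Pykan fits spline coefficients by least squares at initialization and grid updates, and PyTorch's default CPU solver for that uses pivoting and may not repeat exactly, particularly on nearly rank-deficient problems. Sparsely populated spline intervals can create just those problems. Readers' processors may also select different numerical kernels inside the same container.

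Would training longer wash out such small differences? It would if there were one well-defined optimum, but 24 strongly correlated channels allow many almost equally good networks. More optimizer steps and grid updates can push two runs further apart long after R² has levelled off. Pruning then applies a threshold, and auto_symbolic picks one winner among similar functions on each edge. A tiny discrepancy could become a missing channel or a sine in place of a quadratic, which refitting constants cannot undo. Matching R² would not reassure me either, since different equations can score alike.

I don't know how often this would happen in my container, but I am sure the table alone could not establish that I had recovered the selected equation. Avoiding the risk costs almost nothing.

I will change the route so that the sweep saves every refitted equation at full precision, with its preprocessing constants. The build script will load the winner, confirm that the equation as printed reproduces its recorded validation score, and then score it on the test set. Readers will get that saved equation, with the training code supplied as a record of how it was found.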